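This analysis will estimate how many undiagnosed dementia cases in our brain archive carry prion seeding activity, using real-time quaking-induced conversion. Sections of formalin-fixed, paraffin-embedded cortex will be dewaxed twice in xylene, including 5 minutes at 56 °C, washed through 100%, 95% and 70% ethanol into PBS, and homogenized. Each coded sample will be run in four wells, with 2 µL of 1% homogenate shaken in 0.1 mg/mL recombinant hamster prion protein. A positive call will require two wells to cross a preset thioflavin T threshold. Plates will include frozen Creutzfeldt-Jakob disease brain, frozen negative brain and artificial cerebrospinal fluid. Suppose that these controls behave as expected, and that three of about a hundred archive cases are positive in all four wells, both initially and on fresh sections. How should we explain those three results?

What does the fluorescence actually respond to? Thioflavin T reports amyloid, so a curve that rises after a lag means something has nucleated the recombinant prion protein. Amyloid-beta or tau in these brains could bind dye, but such a small input should give at most a baseline offset, and neither readily seeds this substrate. Spontaneous conversion would scatter across wells, without selecting the same three cases twice.

I do wonder whether fixation could turn normal prion protein into a seed, since my negative brain is frozen and never saw formalin or hot xylene. But what would I see if no case had prion disease and processing created the signal? Every cortex contains normal prion protein and went through similar treatment, so I would expect widespread positives, or a continuum of partial responses. Instead, about 97 cases are negative and three are reproducibly positive in every well. Those negatives provide the processing comparison that the plate controls lack. The artefact would have to be both strong and peculiar to three brains, which is unlikely, especially as cross-linking tends to reduce seeding.

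Could seeds have been carried over from another specimen? That is possible with shared microtomes, but repetition on fresh sections argues against stray debris or pipetting errors. Contamination of the blocks themselves is a smaller remaining possibility, which a second block would address.

I would therefore explain the three results as real prion seeding activity, most likely from unrecognized prion disease such as sporadic Creutzfeldt-Jakob disease. I would confirm and classify them with prion protein immunohistochemistry, a separate block cut with a new blade, and review of the histories. Roughly 3% of the tested cases have detectable activity, and this may be an underestimate, because fixation and regional sampling can hide weak positives and frozen controls do not measure that loss.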